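Laboratory procedures can be overdone, with added force creating problems faster than it solves them. Geneticists can multiply a repeated yeast gene by cutting one DNA strand on each side of it. Two efficient cuts may yield fewer copies than one efficient cut and a feebler partner, possibly because breaks arriving together defeat repair. A disappointing result can therefore call for less effort.

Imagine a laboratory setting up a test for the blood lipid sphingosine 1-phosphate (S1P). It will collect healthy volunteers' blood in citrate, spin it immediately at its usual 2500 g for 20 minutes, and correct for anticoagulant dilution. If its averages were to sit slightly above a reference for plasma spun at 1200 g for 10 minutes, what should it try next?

This procedure is already the more vigorous one, so it may have overshot, like the paired efficient cuts. Spinning removes S1P-laden platelets, but compressed red cells possibly release more. Blaming platelets and spinning harder could preserve the very excess being chased.

At 2000 g or above, a 20-minute spin can leave S1P slightly elevated. Laboratories do not all agree, so test it by splitting fresh samples between the usual spin and 1200 g for 10 minutes. Count platelets, and expect the gentler setting to read lower only if it removes them. If many linger, transfer the plasma and re-spin it at 15,000 g for 10 minutes before freezing.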